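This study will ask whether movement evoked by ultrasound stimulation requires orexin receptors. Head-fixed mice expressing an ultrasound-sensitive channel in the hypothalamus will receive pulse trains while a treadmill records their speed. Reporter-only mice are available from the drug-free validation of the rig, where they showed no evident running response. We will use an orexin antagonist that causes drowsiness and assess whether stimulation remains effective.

Both channel and reporter-only mice will receive antagonist and vehicle, counterbalanced with a washout. Mice can hear pulsed ultrasound stimulation, and drowsiness may change their reaction to it. Neither the earlier validation nor stimulus-free periods would detect this, so running could be mistaken for a drug-resistant circuit effect. This concern rests on limited evidence with light, and our controls will test whether it applies here.

All sessions will share the same off, on, off schedule, acoustic settings and prior exposure. The outcome will be stimulation speed minus baseline speed, in centimetres per second.

We will first compare this outcome between treatments in reporter-only mice, without pooling. For each treatment, we will then estimate S, the channel group's mean outcome minus the reporter group's, with a 95% confidence interval. Attenuation will be tested as S(antagonist) − S(vehicle), accounting for repeated sessions, with groups sized for this contrast from pilot variability.

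We will conclude that stimulation remains effective only if the interval for S(antagonist) lies above zero. If both groups accelerate and their difference is imprecise, we will report receptor dependence as unresolved.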